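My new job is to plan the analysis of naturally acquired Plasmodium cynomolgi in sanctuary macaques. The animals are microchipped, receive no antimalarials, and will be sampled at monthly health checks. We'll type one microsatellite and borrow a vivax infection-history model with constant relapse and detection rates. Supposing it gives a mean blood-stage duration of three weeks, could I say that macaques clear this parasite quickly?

Confusing one animal with another is the standard hazard in following a troop, but the microchips deal with that.

Identifying the episodes is harder, since a hidden reservoir can replace what disappears with something I can't tell from it. Whenever that is possible between observations, a steady presence and a rapid turnover can leave the same trace. The reported lifetime then depends partly on which account the model favours.

Cynomolgi has such a reservoir in its dormant liver stages, and a relapse can carry the allele I saw last month. With vivax, these models favour turnover, cutting long infections into short ones connected by relapses and underestimating both duration and time to relapse. I don't know that the same happens in macaques, where detection and relapse patterns may differ. Still, the ingredients are present, so I suspect I could credit the animals with clearing infections that they actually carry for months.

I would provisionally read three weeks as a lower bound, with a much longer mean still possible. To settle whether the method can tell, I'll simulate monthly checks with true means of three, six, twelve and twenty-four weeks, crossed with plausible shapes, detectabilities and relapse rates, and keep my priors fixed when refitting. If twelve weeks comes back as three, twelve stays on the table. I'll also count consecutive positives and fit a version without relapses. Mostly isolated positives and another short estimate would support brief infections, although missed detections shorten runs too. I'll drop the lower-bound wording only if the simulations recover the long durations.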